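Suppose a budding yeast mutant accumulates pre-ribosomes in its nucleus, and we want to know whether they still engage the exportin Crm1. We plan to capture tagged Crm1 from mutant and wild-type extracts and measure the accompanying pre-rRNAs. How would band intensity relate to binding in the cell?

Most people would use Tris/acetate/magnesium/Triton buffer and read blank lanes as lost binding. But signal scales with bait recovered, times cargo originally bound per bait, times the fraction surviving purification. In that buffer, the last term can approach zero even for wild type. Therefore, check wild-type samples for Crm1 and its known cargoes, 20S and 27S. If only Crm1 appears, try complete phosphate/NaCl buffer with EDTA, fluoride, vanadate, protease inhibitors and 0.2% NP-40, where Crm1 recovers both. Interpret the mutant only once wild-type cargoes exceed an untagged control.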